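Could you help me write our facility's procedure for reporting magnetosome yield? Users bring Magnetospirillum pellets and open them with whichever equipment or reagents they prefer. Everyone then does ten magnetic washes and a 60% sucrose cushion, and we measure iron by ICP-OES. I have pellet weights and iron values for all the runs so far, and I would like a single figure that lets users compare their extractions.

Report iron per gram of pellet only alongside lysis efficiency, or your figure may reward the least effective extractions. Your purification can retain whole bacteria, which contribute both trapped crystals and other iron. Only around 25–45% of their iron may be magnetite.

First, require cell counts before and after disruption, using a permeant DNA stain. Record the volume-corrected ratio of after to before as u.

Second, print the possible inflation on each report: 1 + k × u / [f × (1 − u)]. Let the magnetite share, f, span 0.25–0.45, and let cell recovery relative to magnetosomes, k, span 0–1. A run with 90% lysis reads about 25–45% high when k is 1. Treat differences inside the calculated range as unresolved, along with older runs that cannot be checked.

Third, inspect each product across many low-power electron micrographs. Return any containing bacteria for mechanical disruption and fresh purification.

Finally, test the effect locally, because direct evidence for its size is limited. Split a sample, disrupt one half again, and wash both. Look for cells and extra iron disappearing together from the treated half.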